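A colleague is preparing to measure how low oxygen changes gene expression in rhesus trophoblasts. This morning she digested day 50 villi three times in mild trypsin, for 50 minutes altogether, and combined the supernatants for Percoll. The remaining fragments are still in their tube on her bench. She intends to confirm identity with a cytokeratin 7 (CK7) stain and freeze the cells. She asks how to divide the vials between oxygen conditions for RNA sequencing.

Sequencing this harvest could attribute to trophoblasts the oxygen response of a mixed population. In the first three digests, roughly half the cultured cells may be unidentified ones expressing both CK7 and vimentin, and her stain would pass them all. Early cells also tend to be scarce and to freeze poorly. Her best material is probably still in the fragments, so she should resume digestion now.

She should label the existing pool as early and keep it apart. The fragments need five more rounds in 0.2% trypsin, each agitated for 30 minutes at 37 °C. Every time, she should let them settle, take the supernatant and supplement it to 10% serum. This covers minutes 50–200 of digestion, when far more trophoblasts can emerge without much stroma persisting into culture.

Next she should pellet and merge those five collections, strain them through gauze and nylon mesh, and run a 30%/65% Percoll step gradient for 20 minutes. Most of the washed interface cells can be frozen in 10% DMSO, with a sample plated on collagen beside similarly purified early cells.

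A day later, both samples need CK7, vimentin and nuclear staining in the same wells. Counting 100–200 cells per field, she should subtract the double-positive cells from the CK7-positive cells, divide by total nuclei and multiply by 100. Stock for sequencing should score at least 90% and attach well after a test thaw. This check is necessary because support for the cutoff comes from a single laboratory. If her trypsin lot is new, she should evaluate the remaining rounds individually before merging them, watching for declining yield or more vimentin-only cells.

She can then split the qualified late stock evenly between oxygen conditions. She should repeat that paired design with other placentas, since vials from one placenta are not independent biological replicates.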